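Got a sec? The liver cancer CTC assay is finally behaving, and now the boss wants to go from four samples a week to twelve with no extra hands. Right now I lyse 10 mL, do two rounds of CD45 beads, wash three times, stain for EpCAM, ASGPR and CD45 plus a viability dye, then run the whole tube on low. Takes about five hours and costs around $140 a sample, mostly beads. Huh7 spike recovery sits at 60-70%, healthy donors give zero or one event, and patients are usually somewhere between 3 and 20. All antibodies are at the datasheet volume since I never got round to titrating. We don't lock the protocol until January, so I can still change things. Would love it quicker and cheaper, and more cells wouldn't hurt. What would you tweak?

I'd start by dropping the second bead round, since beads dominate your cost and every handling step loses cells. Split spiked blood and compare one round with two. Flow can usually tolerate the extra leukocytes, provided acquisition doesn't eat the time saved.

Then I'd work through these in order:

1. Titrate the beads at full, half and quarter dose. If one round leaves too many leukocytes, try two reduced doses, or price up RosetteSep depletion, which replaces both lysis and beads.
2. Titrate the antibodies over four or five twofold dilutions on Huh7 mixed with leukocytes. Half or less often works, but leave a margin for dim patient cells and keep CD45 bright.
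3. Cut three washes to one before staining and one after, using BSA-coated tubes and leaving a little liquid over the pellet.
4. Run on medium in about 300 µL, checking that aborts stay low and the time plot is steady.
5. Batch four samples on three days with one master mix, if clinic scheduling allows.

Keep the full 10 mL and the viability dye, because at 3 to 20 events you can't spare cells or specificity.

Some CTCs carry CD45, so beads, RosetteSep and a CD45-negative gate may lose cells without Huh7 spikes showing it. That's uncertain in liver cancer, so check a few undepleted patient and donor samples, adding CD3/14/16/19/20/56 in one separate channel to flag leukocytes. Image CD45-positive events with EpCAM or ASGPR, including lineage-positive ones, and reconsider depletion if they're tumor cells.

Before January, compare old and new protocols using about 50 Huh7 cells per tube, five or more healthy donors, and a few paired patient draws. Adopt the changes if recovery holds and donors stay at zero or one.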